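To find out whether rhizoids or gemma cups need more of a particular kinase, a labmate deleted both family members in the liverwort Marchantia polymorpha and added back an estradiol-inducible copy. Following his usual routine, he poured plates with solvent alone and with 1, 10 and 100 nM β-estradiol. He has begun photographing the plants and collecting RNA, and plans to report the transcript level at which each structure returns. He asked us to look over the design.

Tenfold dilutions are the customary starting point, but they make two processes look equally demanding whenever both thresholds fall in one gap. In moss, XVE/LexA rescue can run its entire course under 1 nM, changing state with each doubling. That evidence comes from a single construct, so he must find the liverwort's range for himself.

He should add 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, with wild type alongside, then place twofold steps around wherever the structures appear. He also needs 1 µM before concluding that the response has levelled off or that cups cannot be rescued, since some lines require that much. Any gain in expression or rescue there calls for a finer titration between 1 nM and 1 µM.

The report should order the structures by the lowest dose at which each is visible. Transcripts at low doses may be too near the detection limit to supply thresholds. He can use the RNA to divide transgene abundance by the wild-type sum of both kinases, since even maximal induction may restore only part of it.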